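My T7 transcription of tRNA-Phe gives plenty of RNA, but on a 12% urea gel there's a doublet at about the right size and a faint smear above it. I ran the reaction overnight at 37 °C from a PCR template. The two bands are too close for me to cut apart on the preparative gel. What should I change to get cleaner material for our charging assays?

The doublet is most likely full-length tRNA plus the N+1 product, because T7 polymerase often adds an untemplated nucleotide. That extended tRNA cannot be charged. The smear is probably RNA-primed extension, which long incubations encourage.

I'd remake the PCR template using a reverse primer with 2′-O-methyl groups on its two 5′-terminal nucleotides, which strongly suppresses the addition. Order it PAGE-purified, since it defines the tRNA's 3′ end. At the same time:

- Use a proofreading polymerase for blunt ends, check that the PCR gives one band, and clean it up.
- Transcribe for two to four hours at 37 °C, since you have yield to spare.
- Start with about 4 mM of each NTP and 20 to 25 mM magnesium chloride, and use less T7 polymerase if the smear persists.

Compare the old and new templates in 20 µL reactions, sampling at two hours, four hours and overnight. Heat the samples in formamide and load lightly on a hot gel, because incompletely denatured tRNA can also give a doublet. If that alone merges the bands, you were seeing conformers. If the new template weakens the upper band, it was N+1.

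If the doublet persists, add a self-cleaving HDV ribozyme downstream to get a precise 3′ end. This leaves a cyclic phosphate, which you must remove with T4 polynucleotide kinase without ATP before charging. A doublet that survives even this suggests 5′ heterogeneity, which an upstream hammerhead ribozyme will fix.

Gel-purify to remove the smear, then refold by heating to 80 °C for two minutes without magnesium, adding it to 10 mM at about 60 °C and cooling slowly.

Your present batch may still be useful. Cut out both bands together, measure the charging plateau with excess PheRS, and use that as the active concentration. This is usually adequate for routine assays, though I'd use the cleaner material for careful kinetics.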